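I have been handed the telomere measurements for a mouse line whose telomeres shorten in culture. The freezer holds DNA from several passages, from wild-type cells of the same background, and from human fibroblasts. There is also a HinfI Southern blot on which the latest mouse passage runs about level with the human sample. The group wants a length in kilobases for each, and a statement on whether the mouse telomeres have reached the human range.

These smears arise because HinfI spares telomeric repeats and cuts at the nearest site inside the chromosome. Each fragment is therefore repeats plus subtelomere. That extra stretch is roughly 10 kb in mice and only a few kilobases in humans, so level smears could hide much shorter mouse tracts. A footnote would leave my number two- or threefold too high.

I need to measure the extra stretch. I will quantify the digested wild-type and passage DNA fluorometrically and load equal amounts on one pulsed-field gel. Short samples also go on a constant-field 0.7% gel to catch fragments below about 5 kb.

After probing the denatured DNA, I will use background-subtracted intensities ODᵢ at lengths Lᵢ to get total signal, I = ΣODᵢ, and mean length, M = I/Σ(ODᵢ/Lᵢ). Then I will fit M = S + kI across each gel's mouse lanes, checking linearity and agreement between gels. Zero signal means zero repeats, so S estimates the subtelomere.

I will report M − S, its uncertainty and raw M. The human sample needs its own correction before I compare them.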